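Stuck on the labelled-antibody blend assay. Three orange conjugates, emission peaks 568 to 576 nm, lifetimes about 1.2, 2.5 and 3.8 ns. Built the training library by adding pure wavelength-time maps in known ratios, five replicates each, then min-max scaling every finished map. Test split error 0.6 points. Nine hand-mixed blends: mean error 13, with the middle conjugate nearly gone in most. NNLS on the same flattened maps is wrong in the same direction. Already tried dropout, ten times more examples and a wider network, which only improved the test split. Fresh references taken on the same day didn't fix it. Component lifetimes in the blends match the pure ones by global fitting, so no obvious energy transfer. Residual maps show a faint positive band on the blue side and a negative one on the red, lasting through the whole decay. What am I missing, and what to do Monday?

My best bet is that your scaling lets a small spectral mismatch be read as composition. Scaling each map as a whole preserves spectral shape, so both methods can lean on it rather than on your well separated lifetimes. Assuming residuals are data minus fit, a blue-positive, red-negative band throughout the decay suggests the references are slightly redder than the blends. With peaks only about 4 nm apart, even 1 nm matters, and the middle conjugate is easily replaced by a mix of the other two. Your test split shares those references, so it can't reveal this.

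On Monday, start with the existing files. Subtract background, crop each decay from its peak, and sum the references at their true brightness per unit concentration. Only then drop dim channels with one fixed mask, since scaling would amplify their noise, and divide each remaining decay by its own peak height, taken from a smooth curve through the channel maxima. Retrain, and process real blends identically. The gain isn't guaranteed, so compare both scalings on your nine blends, watching the middle conjugate.

Also rerun NNLS on the original maps while shifting the references together from minus 3 to plus 3 nm in 0.1 nm steps, then allow separate shifts. If the bands vanish and the middle conjugate returns, you've confirmed the mismatch. These are its likely causes, in order:

1. The references may be more concentrated than the blends, so reabsorption trims their blue edge. Fresh ones would repeat the error. Keep peak absorbance below 0.05, or use a shorter path.
2. The media may differ, for example through glycerol or BSA carried over from stocks. Prepare everything in one buffer with matched additives.
3. Wavelength registration may differ between runs through cuvette position, slit or grating movement. Same-day references make simple drift less likely. Fix the geometry and interleave references with blends.

Then measure each pure conjugate at its reference concentration, fivefold diluted in its own medium, and equally diluted in blend buffer. A shift on dilution means reabsorption, a shift between buffers means the medium, and a shift on reloading the same sample means registration.

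Rebuild the library from matched references, adding random shifts of 1 to 2 nm. Use whichever scaling did better, and validate on new hand-mixed blends.

If the bias persists, sum the raw counts over wavelength and fit with the three lifetimes fixed, including the instrument response and brightness calibration. They're well enough separated, given around a million photons.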